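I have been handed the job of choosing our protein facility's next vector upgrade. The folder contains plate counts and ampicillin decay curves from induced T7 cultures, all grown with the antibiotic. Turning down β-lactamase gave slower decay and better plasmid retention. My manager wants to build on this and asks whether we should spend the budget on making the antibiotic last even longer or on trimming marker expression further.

My recommendation depends on why the first change worked, and nothing in the folder settles that. I am tempted to connect the two curves and back longer drug life. The marker seems such a small expense next to T7 expression. However, small does not mean irrelevant to retention, and the ampicillin may have run out early in production with either vector.

Before spending anything, I will grow both vectors in drug-free and ampicillin medium, with and without IPTG. I will follow selective counts divided by total counts from induction through overnight, using plates mild enough for the weakened marker. Then I will compare the new vector's lead across the two media.

If the lead collapses without drug, extending selection builds on a real mechanism. If it is unchanged, I will favor testing a leaner marker, while recording that burden is only my best inference. A stable or replenished antibiotic could still help, but it would need separate evidence. Either way, I will not promise higher yield or overnight stability, since loss may merely be delayed.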